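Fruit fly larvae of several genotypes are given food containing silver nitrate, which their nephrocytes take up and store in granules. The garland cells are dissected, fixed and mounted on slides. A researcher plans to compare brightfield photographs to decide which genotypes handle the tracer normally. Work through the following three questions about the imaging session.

Most people would first photograph the cells untreated, perhaps shielding them from UV.

1. Why might that mislead? The inclusions can be yellowish and barely visible, making normal cells resemble defective ones.

2. What should happen first? After focusing in brightfield, shine mercury-lamp light through the DAPI filter for roughly 10 seconds to turn the inclusions brown for good. Timing is not firmly established, so confirm that longer exposure darkens a spare control no further.

3. Which samples need this? All need an identical dose, even seemingly empty ones, or lighting differences could masquerade as genetic effects.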